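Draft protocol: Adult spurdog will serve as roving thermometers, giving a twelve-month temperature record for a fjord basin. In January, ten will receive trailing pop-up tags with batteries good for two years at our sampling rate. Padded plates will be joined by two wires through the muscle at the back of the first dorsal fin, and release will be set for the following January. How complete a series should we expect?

Comments: Battery life is the familiar limit on long records, but you have twice what you need.

Notice instead that the instrument is towed all year from a purely fleshy anchorage. Soft tissue under prolonged, concentrated pressure tends to let a fastener drift through it. Identical attachments fitted together may then fail at much the same time, so adding more gives little protection.

Spurdog muscle is thin at this site, and wires move out through it, probably in response to drag. The known danger period begins at about six months. Expect good coverage into early summer, followed by the possible loss of most tags around July and August. Your annual mean would then contain little or nothing from autumn.

For a whole year, the front wire belongs in the cartilage at the base of the first dorsal spine. Support for this is limited but encouraging. Amend the procedure as follows.

1. Dissect a similarly sized carcass to locate the cartilage and confirm clearance above the vertebral column.
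2. Place a plate on each flank, over a 3 mm silicone pad, with its front hole at the spine's base.
3. Push the front hollow needle through the cartilage, avoiding the hard spine. It will feel firmer than muscle.
4. Pass the rear needle parallel through muscle, draw 0.8 mm stainless wires through both, and secure the plates.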